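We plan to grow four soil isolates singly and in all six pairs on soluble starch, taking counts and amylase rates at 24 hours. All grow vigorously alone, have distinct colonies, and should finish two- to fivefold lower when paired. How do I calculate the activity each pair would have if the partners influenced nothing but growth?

You need to say what a population would produce after shrinking, and a measurement at one size can't tell you. Where output has reached a limit, many producers can disappear with hardly any drop in the total.

Your vigorous growers may well be at such a limit for amylase. Scaling their activity by cell count could then understate their contributions by up to fivefold, making mere competitors appear to encourage secretion.

Because activity can saturate, calibrate all four individually. Grow each to final densities spanning its paired and solo counts, holding starting starch and harvest time constant. Fit activity to un/(K + n), with density n, plateau u and half-saturation density K, and compare with a line through the origin. Check that rates add in blended supernatants, then sum the two curves at each pair's counts. Keep the unscaled sum of the two monoculture rates beside each prediction as its benchmark.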